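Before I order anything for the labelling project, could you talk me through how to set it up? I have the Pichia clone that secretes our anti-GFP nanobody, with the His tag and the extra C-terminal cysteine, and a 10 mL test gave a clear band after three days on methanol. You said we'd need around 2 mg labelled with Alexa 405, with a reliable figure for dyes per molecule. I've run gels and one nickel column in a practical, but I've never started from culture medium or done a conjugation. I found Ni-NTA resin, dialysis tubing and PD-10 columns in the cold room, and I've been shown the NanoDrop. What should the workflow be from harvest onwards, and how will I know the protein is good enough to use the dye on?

Plan on nickel with a detergent wash, then maleimide labelling. The wash matters because Pichia pigment can stick to nanobodies, unseen on gels, and absorb near 400 nm, inflating your dye count. Order LDAO detergent (lauryldimethylamine N-oxide, as Triton won't substitute), Alexa 405 maleimide (about 2 mg), TCEP and 3 kDa concentrators, and check your tubing's cutoff is about 3.5 kDa.

1. Grow 500 mL, aiming for 4 to 5 mg purified. Spin, filter and dialyse the supernatant into 20 mM phosphate, 300 mM NaCl, pH 7.5.
2. Bind to 2 mL Ni-NTA. Using 20 mM Tris, 150 mM NaCl, pH 8, wash with 40 mL containing 20 mM imidazole, 40 mL containing 1% LDAO, then 60 mL of buffer alone. Elute with 300 mM imidazole. Trial a portion first, since nanobodies may differ in LDAO tolerance.
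3. Scan against elution buffer. Proceed if it is colourless, gives one reducing gel band, binds GFP and has A401 below about 2% of A280.
4. Otherwise, dialyse into 20 mM acetate, pH 4.5 to 5 (at least one unit below the pI), bind to SP cation exchange resin, elute with NaCl steps up to 500 mM and recheck.
5. Reduce with 1 mM TCEP for 30 minutes on ice, then PD-10 into PBS with 1 mM EDTA, pH 7.
6. Immediately add a threefold to fivefold molar excess of dye for two hours on ice in darkness. Trial 100 µg first.
7. Remove free dye with two PD-10 passes.

On the NanoDrop, protein molarity is (A280 − 0.70 × A401) divided by your nanobody's extinction coefficient. Dye molarity is A401/34,500. Aim for 0.8 to 1.0 dyes per molecule.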